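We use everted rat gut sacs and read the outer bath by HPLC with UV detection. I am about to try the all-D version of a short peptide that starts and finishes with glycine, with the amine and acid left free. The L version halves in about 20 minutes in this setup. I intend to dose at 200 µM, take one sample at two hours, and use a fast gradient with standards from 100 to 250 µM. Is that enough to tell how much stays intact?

Your sample will probably land well below those standards. An everted sac presents its brush border directly to the bath, and the peptidases there can still clip your peptide's ends. Glycine is identical in the L and D versions, and you cannot rely on the neighboring residues to shield it. I would proceed as follows.

1. Take 40 minutes, double your L value, as a provisional half-life. This changes your plan more than anything else.

2. Work out the concentration as dose × 2^(−t/half-life). Two hours is three half-lives, leaving 25 µM. Repeat with 20 and 80 minutes to get a margin of about 3 to 70 µM.

3. Calibrate from 2 to 250 µM. Check that UV detection can see the bottom standard in used bath fluid after quenching, and move to LC-MS if it cannot.

4. Slow the gradient until the parent separates from standards lacking the first glycine, the last glycine and both. A fragment hidden under the parent peak would be counted as intact peptide. Cover all three, since the biggest product peak from the L version may be a minor one now.

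5. Try a few sacs first, sampling at 0, 10, 20, 40, 60 and 80 minutes and again at two hours. Fit ln(concentration) against time and divide −0.693 by the slope to get the half-life. Do not project forward from a line that bends.

6. Make sure product peaks grow as the parent shrinks. Peptide can also enter the sac or stick to the flask, so assay the inner fluid and include a flask without tissue.

Treat the doubling as a first guess. Support for it is thin, other groups' experience varies, and your ratio of tissue area to bath volume will affect the rate. Let those first sacs decide the final schedule.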